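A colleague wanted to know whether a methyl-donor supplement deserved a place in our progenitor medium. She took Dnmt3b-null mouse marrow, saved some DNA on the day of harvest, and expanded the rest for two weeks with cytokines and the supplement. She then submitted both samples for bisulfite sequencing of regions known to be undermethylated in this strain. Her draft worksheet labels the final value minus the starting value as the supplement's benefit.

That subtraction would credit the supplement with work the cells do unaided. Dnmt3b-null progenitors still have DNMT3A, and they partly refill undermethylated regions during cytokine expansion, probably because the enzyme stays highly expressed. She should split each harvest between supplemented and plain medium, collect both on the same day, and report supplemented minus plain. She should also expect a smaller effect, because if culture closes half the gap to wild type, detecting full correction takes about four times the replicates. The drift's size is poorly established, and her plain cultures will measure it.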